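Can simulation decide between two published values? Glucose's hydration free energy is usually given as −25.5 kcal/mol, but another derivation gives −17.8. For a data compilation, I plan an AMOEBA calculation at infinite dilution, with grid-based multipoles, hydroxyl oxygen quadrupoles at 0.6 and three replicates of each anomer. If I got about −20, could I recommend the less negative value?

Best answer: Your referee would be a model containing a correction tuned on other substances. Corrections like that encode how much adjustment the original group needed, and can overshoot even for apparent relatives. Think of raising antifungal peptide doses to offset growth medium. The increase that suits one peptide overdoses with its close analogue, probably in part because the analogue tolerates salt better.

Your blanket adjustment is the 0.6, which comes from small alcohols. Glucose is very sensitive to it, because hydrogen bonding weakens at five hydroxyls together. Expect roughly −20 at 0.6, −21 at 0.7, and −26 to −27 without scaling. Your apparent support for −17.8 would therefore rest on that one borrowed choice.

For dilute glucose, use the full gas-phase oxygen quadrupoles, and inspect the parameter file in case they've been reduced automatically. Weight your anomers 36% α and 64% β. As the free energy is the thing in dispute, validate on other properties: about 11 hydrogen bonds to water, and size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Full quadrupoles do worsen diffusion at high concentration, so report the unscaled result as evidence about dilute glucose, with the experimental value still marked uncertain.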